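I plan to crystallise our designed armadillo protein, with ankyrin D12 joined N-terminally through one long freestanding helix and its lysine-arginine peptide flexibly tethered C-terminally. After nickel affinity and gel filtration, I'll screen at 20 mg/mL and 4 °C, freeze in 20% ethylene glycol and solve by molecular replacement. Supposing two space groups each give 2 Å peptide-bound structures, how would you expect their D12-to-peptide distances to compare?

The distance depends on how the peptide sits in its groove and how the connecting helix positions D12. The flexible tether mainly raises the peptide's local concentration, leaving the armadillo pockets to position it. A repetitive lysine-arginine sequence can slip by one dipeptide, roughly 7 Å, so the same pocket should serve as the reference in both structures.

Handling has modest side effects. Nickel and imidazole are largely removed by gel filtration. Ethylene glycol and freezing can alter hydration and shrink the lattice, but a roughly 1% contraction amounts to only about 0.5 Å over 50 Å.

The least inert surface is the crystal itself. D12 readily forms lattice contacts, and each space group will push on it differently. A lone helix has no neighbouring structure to brace it, so it can bend and twist at little energetic cost while remaining helical. As a rough estimate, a 10–20° bend acting over 30–40 Å moves D12 by 5–14 Å, although only part of that movement need lie along the measured distance. Coordinate error at 2 Å resolution is a few tenths of an ångström, and sharp density shows only that each lattice holds its chosen conformation well.

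The distances should therefore be expected to differ, plausibly by several ångströms, even though the individual domains superimpose closely. Neither should be taken as the fixed solution distance. Superimposing all independent copies on the armadillo repeats will reveal the helix bending. If a defined spacing is needed, D12 requires a shorter, buttressed junction or a second attachment point.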